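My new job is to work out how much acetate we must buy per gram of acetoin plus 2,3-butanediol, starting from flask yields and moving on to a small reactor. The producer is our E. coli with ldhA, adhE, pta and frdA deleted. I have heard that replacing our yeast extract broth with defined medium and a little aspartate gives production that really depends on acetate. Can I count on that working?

Yes. In this strain it works in flasks and in pH-controlled batch and pulsed reactors. It does not carry over to a substrate-limited chemostat, where production mostly disappears, but I do not need one.

Our broth is no basis for an order. Yeast extract is responsible for nearly all the product, so the raw yield would make our acetate requirement look far too small. Correcting it leaves a yield near zero, which is useless for planning.

I will prepare the defined medium with 5 g/L acetate and 1.15 g/L monosodium aspartate monohydrate, equal to 0.88 g/L aspartate. I must not economize here, because half as much largely fails. Each liter also gets 4.5 mg thiamine hydrochloride, 7.5 mg nicotinic acid, 6.8 mg calcium pantothenate, 1.75 mg pyridoxine hydrochloride, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folic acid. Flasks hardly miss the vitamins, but reactor yield is said to halve without them.

Next I will run triplicates with and without acetate, and measure both products and the remaining substrates. The control stays because it still makes almost a third as much as the complete culture. Subtracting its summed products should leave about a quarter of a gram per liter.

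My purchasing figure is acetate supplied divided by net product. I will also record acetate consumed and list aspartate separately.

In the reactor, I will hold pH 7 and pulse acetate alone back to 4 g/L, planning on roughly 1 g/L diols with a shift towards acetoin. Further aspartate lifts the titer somewhat without improving yield on total substrate. I will recalculate the requirement there, against a reactor control.

I am switching media now and budgeting for one aspartate dose per run.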